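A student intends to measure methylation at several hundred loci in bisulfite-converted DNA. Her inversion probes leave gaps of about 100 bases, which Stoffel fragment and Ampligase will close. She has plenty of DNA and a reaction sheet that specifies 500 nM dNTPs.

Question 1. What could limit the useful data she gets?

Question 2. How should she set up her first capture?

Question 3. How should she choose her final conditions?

Answer 1. Reads from such captures can lack an insert, and the share that have one can be lower at 500 nM dNTPs than at 5–50 nM.

Answer 2. She should begin with 50 nM dNTPs and 100 ng of converted DNA, filling for 16 hours at 50 °C.

Answer 3. Because findings vary between labs, she should sequence duplicates of her own material at 5, 50 and 500 nM. Counting reads with under five bases between the arms as empty, she should pick the level with the best insert fraction and target coverage at equal depth.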